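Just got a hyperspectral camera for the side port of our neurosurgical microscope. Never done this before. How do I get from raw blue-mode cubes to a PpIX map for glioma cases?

I'd fit each pixel as a mixture of known spectra, then correct for tissue absorption.

Fix the working distance, zoom, lamp power and exposure, and avoid saturation. Subtract matching darks, flat-field, and correct spectral response using a calibrated lamp. Fit roughly 600 to 720 nm by least squares, with non-negative amplitudes for both PpIX forms (peaks near 620 and 634 nm) and photoproducts. Add a straight-line background free to slope either way, because autofluorescence falls across this range but lamp light leaking through the blue filter can make the total rise. Check normal-brain residuals for missing components, adding measured autofluorescence if needed.

Summed PpIX amplitudes give a relative map. Because blood suppresses fluorescence, estimating concentration also needs a matching white-light cube for attenuation correction, calibrated on PpIX phantoms with varied Intralipid and blood. Mask glare and pooled blood. Show pixels where PpIX clearly exceeds its own fit uncertainty, since detection limits vary with blood, and check against normal tissue.

Rehearse on phantoms first. In theatre, turn off room lights and pause infrared navigation, which can contaminate spectra.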